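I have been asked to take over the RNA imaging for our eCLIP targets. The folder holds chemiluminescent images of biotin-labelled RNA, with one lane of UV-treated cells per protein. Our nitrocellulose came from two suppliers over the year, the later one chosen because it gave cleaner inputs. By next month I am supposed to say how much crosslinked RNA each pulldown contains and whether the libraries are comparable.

Can I call everything in these lanes crosslinked? That would require all free RNA to pass through nitrocellulose, and some products hold on to it. Cleaner inputs don't help me here, because a sheet with little RNA of its own might trap more of ours.

What I need above all is a no-UV partner for each protein, made from the same quantity of cells. I'll run fresh pairs side by side, divided between both suppliers' membranes. Using a single unsaturated exposure, I'll box the area we cut, remove local background, and divide no-UV by UV signal.

Something under a tenth wouldn't surprise me. Above about a fifth I'll look closer, though the evidence behind that threshold is slim. If the no-UV smear fades on the other product, I'll suspect the membrane. If both lanes are dim, I'll check crosslinking and recovery.

I shouldn't discard libraries over an image, since enrichment usually survives this background. I'll sequence matched material from both membranes and compare enrichment over size-matched input, significant peaks, and abundant and repetitive RNAs, with replicate agreement as my yardstick.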